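Dear colleague,

A chromatographer naturally assumes that a peak at arginine's retention time is arginine. Yet on an anion-exchange column, even water from an unwashed glass vial gives a peak there, probably from material shed by the surface. An arrival time can belong to several substances, and the expected one gets the credit.

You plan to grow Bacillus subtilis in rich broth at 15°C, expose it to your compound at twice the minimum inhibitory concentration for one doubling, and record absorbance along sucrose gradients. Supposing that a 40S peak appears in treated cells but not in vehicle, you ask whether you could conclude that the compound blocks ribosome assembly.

You too would be naming something by where it turns up, which lumps together everything that travels alike. Your 40S position is the retention time, and a 50S precursor is the arginine. The impostor could come from injured cells: in cold E. coli, a doubling in vancomycin, a cell-wall drug, can yield a 40S particle, possibly through lysis. That evidence is thin, and for Bacillus only a suspicion, but you might mistake damage for blocked assembly.

No change of vial will help here. Since a drug with no ribosomal target can add the peak, run vancomycin alongside, without assuming it stays clean. Add [14C]-uridine with each drug and sample at 1%, 15% and 100% of a doubling. Call your particle a precursor only if it appears early, contains immature 23S rRNA and assembly factors, and passes its label into mature ribosomes after washout.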